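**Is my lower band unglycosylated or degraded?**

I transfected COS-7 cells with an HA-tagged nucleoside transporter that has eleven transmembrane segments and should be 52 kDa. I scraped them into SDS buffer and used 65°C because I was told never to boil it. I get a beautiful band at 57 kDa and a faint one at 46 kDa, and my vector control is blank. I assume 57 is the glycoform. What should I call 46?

It could be the glycosylated monomer, and your beautiful band could be an aggregate. Very hydrophobic proteins often migrate faster than their mass suggests, even with sugars attached. They can also clump irreversibly during SDS extraction, and 65°C does not reliably prevent it. The product can be the strongest, sharpest band in the lane, at nowhere near twice the monomer size. Your blank control only shows that both bands depend on transfection.

Split your next harvest and treat half as before. Freeze-thaw the remainder with protease inhibitors, spin down membranes (100,000 g, 30 minutes, 4°C), and extract overnight at 4°C in buffered saline containing inhibitors and 1% dodecyl maltoside. Respin, mix the supernatant with reducing SDS buffer, and leave it on the bench overnight. Load the two in adjacent lanes.

If gentle handling trades 57 for 46, then 57 is probably an artifact. If 57 holds steady, it may really be modified. Save PNGase F for afterward, because a glycosylated aggregate can shift as well. Until then, call both assignments putative.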